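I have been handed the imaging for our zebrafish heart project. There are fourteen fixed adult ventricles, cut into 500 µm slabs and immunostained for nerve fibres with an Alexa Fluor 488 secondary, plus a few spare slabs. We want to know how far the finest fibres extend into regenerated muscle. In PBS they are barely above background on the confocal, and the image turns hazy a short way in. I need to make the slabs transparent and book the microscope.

My first thought was the RIMS on our shelf, but that is the wrong choice when brightness is the priority. It contains roughly 80-88% w/v iohexol (Histodenz), which dims xanthene dyes such as Alexa Fluor 488. More iohexol means less signal, so my finest fibres could disappear. Related iodinated contrast agents also cost signal, and an antifade is unlikely to help because the loss does not appear to come from faster bleaching.

What I need is less iohexol, with other solutes making up the refractive index. OPTIClear reaches 1.47-1.48 with only 32%.

1. I will dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol in a little water, adjust to pH 7-8 with hydrochloric acid, and make up to 10 mL.
2. I will image the spares in PBS first, recording fibres I can find again.
3. Each washed spare will go into at least three volumes of medium for about six hours at 37 °C, rocking gently. Some will get RIMS for comparison.
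4. I will mount each in its incubation solution and promptly reimage with unchanged settings.
5. I will calculate retention as (signal minus background in medium) divided by (signal minus background in PBS). Shallow fibres are best for this, since better transparency could hide dimming deeper down.
6. I will check contrast at my deepest required plane, then repeat the measurements after the wait I expect on imaging day.
7. The brightest medium that reaches that plane will be used for every heart, with one fixed immersion time. Afterwards the slabs go back into PBS, because signal declines during long storage in the medium.

I should still expect some dimming. The evidence is mostly from dye tests and human brain, so my spares will have to tell me whether it carries over to fish heart.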